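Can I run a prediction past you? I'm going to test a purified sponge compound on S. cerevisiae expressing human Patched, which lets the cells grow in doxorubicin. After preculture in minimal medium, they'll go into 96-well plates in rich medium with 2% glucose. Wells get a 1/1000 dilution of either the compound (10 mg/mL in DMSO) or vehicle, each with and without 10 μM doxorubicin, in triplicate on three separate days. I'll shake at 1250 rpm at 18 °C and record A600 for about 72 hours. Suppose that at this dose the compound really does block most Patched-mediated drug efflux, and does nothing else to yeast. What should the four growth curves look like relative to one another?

Your dilution gives 10 μg/mL compound in 0.1% DMSO, and on your assumption the compound matters only when Patched has a drug to export. Without doxorubicin, blocking the pump costs the cells nothing. With it, blocking the pump raises the intracellular dose and removes most of the protection that lets them grow.

DMSO can affect yeast growth and membrane permeability, but appreciable effects generally need concentrations of a percent or more, at least ten times yours. It is also present equally in the vehicle wells, so it is not a credible cause of a gap between compound and vehicle.

I also considered plasmid loss, if Patched is plasmid-borne, once the cells leave selective medium. It would have to affect most of the population to erase the contrast. A plate culture goes through only about five to seven doublings, and at a rough loss of a few percent per division, most cells will keep the plasmid. Doxorubicin also favours those that do. At 18 °C, doubling takes roughly four to six hours, so 72 hours should give the curves time to separate.

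The two curves without doxorubicin should therefore overlap, rising fastest and reaching the same plateau. Doxorubicin plus vehicle should show substantial growth, either close to those two or somewhat delayed, since protection need not be complete. Doxorubicin plus compound should be clearly the lowest, with a slower, later rise that approaches what yeast without Patched would do at that dose. It need not be flat, because some efflux remains and yeast has its own pumps. Compare growth rates or areas under the curves, as the gap may narrow late in the run once the faster cultures level off.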